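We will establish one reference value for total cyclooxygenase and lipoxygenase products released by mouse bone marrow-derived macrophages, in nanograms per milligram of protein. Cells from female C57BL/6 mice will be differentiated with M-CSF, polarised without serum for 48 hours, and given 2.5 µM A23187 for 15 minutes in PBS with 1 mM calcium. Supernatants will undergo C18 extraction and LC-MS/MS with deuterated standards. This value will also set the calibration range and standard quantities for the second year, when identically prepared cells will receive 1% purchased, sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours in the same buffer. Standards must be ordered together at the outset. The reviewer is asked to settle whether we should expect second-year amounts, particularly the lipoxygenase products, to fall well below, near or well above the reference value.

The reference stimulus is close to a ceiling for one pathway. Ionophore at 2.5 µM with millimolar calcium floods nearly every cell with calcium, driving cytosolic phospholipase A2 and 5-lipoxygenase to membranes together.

That ceiling applies to calcium entry, however, and the assay measures accumulated product. Whether a maximal calcium signal gives maximal product in these cells is untested. Output also depends on enzyme abundance, substrate supply and other activating signals, and the second stimulus acts for twelve times as long. Longer exposure allows both more synthesis and more breakdown, while the potency of the purchased medium is unknown, so these facts do not fix the direction.

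The direction is an empirical matter that could not have been worked out from the design. In polarised mouse bone marrow-derived macrophages, brief A23187 treatment can be a weak trigger, and three hours with 1% conditioned medium gives substantially more cyclooxygenase products and more 5-, 12- and 15-lipoxygenase products. Results differ between laboratories, and the cause and size of the gap are uncertain.

Second-year amounts, including the lipoxygenase products, should provisionally be expected well above the reference. The order should support calibration for each analyte from below its ionophore level to about a hundredfold above, as a planning margin only. A few wells given each stimulus side by side in the first experiment will check the direction and show where the curves need to sit.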